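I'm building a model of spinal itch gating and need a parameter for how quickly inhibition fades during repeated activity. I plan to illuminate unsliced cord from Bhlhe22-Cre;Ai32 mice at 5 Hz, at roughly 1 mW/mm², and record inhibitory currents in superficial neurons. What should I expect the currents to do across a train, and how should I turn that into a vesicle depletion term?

Most people would normalize each current to the first and fit a depression curve. Here, expect dropouts that could masquerade as depletion: under such conditions, Bhlhe22-Cre interneurons often miss spikes even at 2 Hz, despite constitutive expression.

First patch labelled cells under your own light. Count spikes during ten 5 ms pulses at each of 0.1, 2 and 10 Hz, plus your intended 5 Hz. Find connections at 0.1 Hz, saving confirmation with tetrodotoxin plus 4-aminopyridine for last. Fit your depletion term only to rates that the interneurons reliably follow.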